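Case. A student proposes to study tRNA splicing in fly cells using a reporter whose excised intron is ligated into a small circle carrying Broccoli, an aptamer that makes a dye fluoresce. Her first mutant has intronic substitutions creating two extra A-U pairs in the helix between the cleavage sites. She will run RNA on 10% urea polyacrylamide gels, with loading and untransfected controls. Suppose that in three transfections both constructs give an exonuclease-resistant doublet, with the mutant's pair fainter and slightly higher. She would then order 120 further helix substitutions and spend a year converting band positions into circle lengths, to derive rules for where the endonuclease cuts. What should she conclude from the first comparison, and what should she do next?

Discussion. The tempting reading is that two extra pairs moved a cleavage site, giving a longer circle less efficiently. I need to see how much of that the gel supports.

Could the bands be cellular background or a loading artefact? Her controls address both, and three transfections make a fluke unlikely. Could they be linear intermediates? Exonuclease resistance argues for circles, although tightly folded RNA can resist digestion too. I am reasonably content that both constructs make circles.

Does higher mean longer, though? She made substitutions, so the precursor has gained no nucleotides, and any extra length must come from altered processing. That is possible. But the substitutions are intronic, so they should end up in the very molecule whose mobility she measures. Circles migrate anomalously in polyacrylamide, and a closed, extensively paired RNA can keep structure even in urea because its strands cannot move apart. Extra pairing could therefore shift a circle of identical length. The doublet adds to my doubt, since even the unmutated construct gives two bands, which might be two junctions or two conformations of one molecule.

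Faintness is no more decisive. It could reflect less splicing, lower stability or, with dye staining, poorer Broccoli folding.

More replicates would only reproduce the ambiguity, and a linear ladder cannot calibrate it away. Worse, each of the 120 substitutions could change folding as well as cutting, so she risks spending a year deriving rules of electrophoresis. I cannot tell which explanation is right, but I am confident that band position alone cannot distinguish them.

For now she should conclude only that the mutant gives less signal from apparently circular products with altered mobility. Before ordering anything, she should cut out both bands from each construct, reverse transcribe them, and sequence around the circle through the ligation junction. If the junctions differ as the shifts suggest, the series is worth pursuing with sequencing as its readout. If the junctions and lengths are identical, the shift gives her no evidence that the endonuclease moved.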